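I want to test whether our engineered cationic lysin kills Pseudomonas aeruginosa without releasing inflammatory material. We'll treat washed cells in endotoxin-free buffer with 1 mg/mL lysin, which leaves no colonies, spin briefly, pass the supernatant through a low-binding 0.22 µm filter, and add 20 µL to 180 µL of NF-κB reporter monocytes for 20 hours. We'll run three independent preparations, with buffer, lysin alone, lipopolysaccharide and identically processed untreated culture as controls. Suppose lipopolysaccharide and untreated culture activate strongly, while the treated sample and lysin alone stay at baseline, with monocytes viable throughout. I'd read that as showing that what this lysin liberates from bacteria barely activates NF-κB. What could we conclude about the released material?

Your controls show that the monocytes respond, that untreated bacteria shed stimulants which survive processing, and that the lysin does not itself activate the reporter. Viability rules out dead monocytes as the reason for silence.

But the treated sample is quieter than the untreated one. Killing might stop ongoing shedding, yet breaking the envelope should expose lipopolysaccharide, lipoproteins and peptidoglycan, so where did they go?

They emerge into 1 mg/mL of cationic protein. Lipopolysaccharide and membrane fragments are negatively charged, so the lysin could bind them into aggregates that pellet or stay on the filter. A low-binding membrane still retains particles larger than its pores. Whatever passes through reaches the monocytes with up to 100 µg/mL lysin, which could mask lipopolysaccharide from its receptors or dampen signalling without killing the cells. Lysin alone would read as baseline in all these cases, because that control has no stimulus to suppress, and your lipopolysaccharide control never meets the lysin.

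You could therefore conclude that the filtered supernatant barely activates NF-κB under these conditions, but not that the liberated material is inactive. Little release, removal and masking all fit, and material that is merely bound could become inflammatory once the lysin is diluted or degraded.

Before making that claim, I would add two checks. First, spike a non-saturating dose of Pseudomonas lipopolysaccharide into the treated suspension before spinning, and compare its activity with an identically processed spike in buffer. Second, assay the treated suspension without spinning or filtering, since it yields no colonies. Poor spike recovery would show that the assay hides inflammatory material, while activity in the whole suspension would show that processing discards it. Your reading would be supported if the spike is recovered and the whole suspension stays quiet.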